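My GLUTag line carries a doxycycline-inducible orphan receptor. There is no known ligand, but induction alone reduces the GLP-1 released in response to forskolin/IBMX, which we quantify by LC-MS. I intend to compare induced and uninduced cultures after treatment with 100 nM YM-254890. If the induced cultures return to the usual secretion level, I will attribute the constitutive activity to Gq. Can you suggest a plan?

Begin by finding out whether induction also reduces secretion evoked by 300 nM PMA, a direct protein kinase C activator. Your present design could miss a real rescue, because even 100 nM YM depresses the forskolin/IBMX response of GLUTag cells. The PMA response is not detectably affected. Simply omitting IBMX is no safe fix.

1. Collect two-hour basal and PMA supernatants in 1 mM glucose from induced and uninduced cultures, each pretreated for 15–30 minutes with YM or vehicle.

2. Confirm that YM spares PMA-evoked release in uninduced cells. Verify blockade separately, using the calcium response to an agonist of a known Gq-coupled receptor.

3. Look for the induction effect in vehicle. Constitutive inhibition can vanish under PMA. If yours does, try 50 mM KCl, a less established option that mostly avoids suppression.

4. Compute 100 × (induced / uninduced − 1) from stimulated secretion within each pretreatment, and examine the raw amounts as well. Movement toward zero with YM across independent experiments points to Gq.

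If only forskolin/IBMX exposes the phenotype, regard the pharmacology as tentative and seek genetic confirmation.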